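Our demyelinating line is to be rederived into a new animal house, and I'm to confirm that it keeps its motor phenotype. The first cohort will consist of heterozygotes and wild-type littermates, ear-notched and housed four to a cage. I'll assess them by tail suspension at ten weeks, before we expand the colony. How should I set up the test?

I'll have only the mild form to look at, and I must decide how long to wait before saying it isn't there. Borrowing that limit from conspicuous cases makes anything slower appear lost altogether. Parasitologists can mistake living Toxoplasma for dead when a drug slows their growth so much that they leave no visible mark on host cells by scoring day.

My scoring day would be the standard 10–30 seconds, which is plenty for homozygotes. With heterozygotes, I could end up blaming rederivation for erasing a phenotype that is intact.

These mice can keep their hindlimbs wide for a minute or two and only gradually bring them together, while most wild types stay wide for six. So I'll request approval for one uninterrupted six-minute suspension, filmed from the belly side and stopped for distress. Working from coded videos, I'll measure the angle between the hindlimbs at 1–2 and 4–5 minutes, and judge the phenotype by the late angle against littermates.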